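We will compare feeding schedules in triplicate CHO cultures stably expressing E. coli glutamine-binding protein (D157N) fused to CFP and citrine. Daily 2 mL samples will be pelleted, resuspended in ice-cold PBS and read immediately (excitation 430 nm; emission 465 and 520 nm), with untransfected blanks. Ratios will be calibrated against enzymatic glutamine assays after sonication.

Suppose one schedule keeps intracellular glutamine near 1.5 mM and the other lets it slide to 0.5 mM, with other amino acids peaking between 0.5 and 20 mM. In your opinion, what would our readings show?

My first question is whether the sensor can respond between 0.5 and 1.5 mM. Wild-type glutamine-binding protein has submicromolar affinity and would be saturated under both schedules. D157N, however, alters a residue that contacts the ligand and weakens binding by orders of magnitude, which is what makes it useful at cellular concentrations. The exact affinity depends on the construct. As a rough illustration, a dissociation constant of 1 mM would give 33% and 60% occupancy, and values severalfold either side would still give a difference. The enzymatic calibration will show how much range is available.

Then I wonder about the other amino acids, some of which will outnumber glutamine tenfold or more. To obscure the result, one would have to bind within roughly ten to a hundred times glutamine's affinity, at the top of its concentration range. The parent protein is highly selective, including against glutamate and asparagine, and weakening a contact to the ligand's backbone shouldn't remove its side-chain recognition. I therefore expect little interference, and spiking a lysate with the most abundant amino acids would readily confirm that.

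Could the cells lose glutamine in PBS? They would if left warm or standing, but cold slows both transport and metabolism, and you are reading immediately. Erasing a threefold difference in that time seems unlikely. Temperature and pH also affect citrine, but consistent handling in the same buffer should make this mostly a shared offset.

I expect your blank-corrected 520/465 ratios to track intracellular glutamine, staying roughly steady in the well-supplied cultures and moving progressively away from that value as the others decline. The ratio change will probably be modest, far smaller than threefold, and I would take its direction from your calibration because that depends on the fusion's geometry. Once converted, the readings should come out near 1.5 and 0.5 mM and distinguish the two schedules.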